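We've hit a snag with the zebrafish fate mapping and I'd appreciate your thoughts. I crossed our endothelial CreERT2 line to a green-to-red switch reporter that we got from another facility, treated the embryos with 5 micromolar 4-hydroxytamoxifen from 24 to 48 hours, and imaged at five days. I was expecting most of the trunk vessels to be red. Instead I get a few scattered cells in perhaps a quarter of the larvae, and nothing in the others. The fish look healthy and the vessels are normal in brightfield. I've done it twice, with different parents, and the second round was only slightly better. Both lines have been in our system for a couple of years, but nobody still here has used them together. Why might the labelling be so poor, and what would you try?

My best bet is that the reporter is partly silenced or poorly expressed in endothelium, which is common with switch lines. The quarter may just be Mendelian: two heterozygous parents give 25% double carriers, so unless you presorted, the real problem is the few cells per larva.

1. Check the reporter first by looking for green in trunk vessels by confocal, since vessels that aren't green are unlikely to turn red. Then inject about 25 pg of Cre mRNA at the one-cell stage. Widespread red, including vessels, clears the reporter. Otherwise, screen other parents or change to ubi:Switch.
2. The 4-OHT may have deteriorated. Make a fresh 10 mM stock of the Z isomer in ethanol and keep it dark. Treat dechorionated embryos with 10 micromolar from about 12 to 48 hours, refreshing daily. Heating older aliquots at 65°C for ten minutes can restore activity.
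3. CreERT2 expression may have faded over generations. Check by in situ at 24 hours, or cross to a proven reporter. If it is weak, select better carriers or reimport the line.

You can run the injection and drug tests on one clutch, with vehicle-only siblings to check for leakiness. If injection works but fresh drug doesn't, suspect the driver. Once labelling is good, narrow the treatment back to the window your fate map needs.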